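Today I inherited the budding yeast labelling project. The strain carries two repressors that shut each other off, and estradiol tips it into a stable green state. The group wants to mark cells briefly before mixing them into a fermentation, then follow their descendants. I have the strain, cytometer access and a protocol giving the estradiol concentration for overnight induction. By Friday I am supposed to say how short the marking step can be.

My first thought was a time course at the protocol concentration. But that concentration only had to work with a whole night available. More estradiol might push the cells past the tipping point much sooner, so a time course alone could overstate the minimum severalfold. I need to vary dose and time together.

I'll use 1, 2.5, 5 and 10 times the protocol dose, each for 15, 30 and 60 minutes, plus the overnight exposure. Merely doubling the dose could leave me below the threshold and wrongly convince me that concentration is irrelevant. I'll match the solvent across tubes and check that the high doses leave growth intact.

After each pulse I'll wash twice and allow several doublings without estradiol. A strain lacking the feedback repressor gets identical treatment and should go dark. If it stays green, leftover hormone or lingering reporter could be passing for memory.

I'll set the cytometer gate on uninduced yeast and count the fraction above it. Pulsed cells may be several times dimmer than overnight ones, so gating on the bright control could miss them.

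I must ask what marked fraction the group needs. At each dose, the shortest exposure reaching that fraction is my answer. I'll extend the grid until extra estradiol stops helping or harms growth, then add points near the boundary. The fraction may level off well short of every cell.

Finally, I'll follow marked cells under fermentation conditions, since a state that holds in regularly diluted cultures may fade in dense ones.

Friday's report will give duration, concentration, fraction on and time since washout together. We choose the marking dose ourselves, so a high one is usable. The evidence for this speedup is thin and comes from bacteria, and I won't promise any gain in yeast before seeing my own grid.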